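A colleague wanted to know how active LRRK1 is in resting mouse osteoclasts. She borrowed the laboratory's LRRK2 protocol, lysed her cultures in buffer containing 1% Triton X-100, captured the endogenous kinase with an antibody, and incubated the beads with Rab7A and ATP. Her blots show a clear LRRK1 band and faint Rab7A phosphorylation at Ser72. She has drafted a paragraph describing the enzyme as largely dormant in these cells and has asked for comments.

Reusing the LRRK2 buffer and judging the preparation by its recovery is common practice, but recovery says nothing about whether activity survived. LRRK1 comes out of 1% Triton in normal amounts with low activity. With 0.3% CHAPS or 1% digitonin, the yield is similar and activity stays closer to that of recombinant enzyme.

Before calling the kinase dormant, she should lyse matched cultures in Triton and in 0.3% (w/v) CHAPS, keeping Triton out of every wash. She should then assay the beads, alongside recombinant LRRK1, with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. The quantity to compare is (phospho-Rab7A / total Rab7A) / LRRK1 signal. A higher value in CHAPS would mean that her first preparation underestimated activity. This check matters because the evidence is limited and comes from overexpressed protein in HEK293 cells.

She can keep Triton for blotting the osteoclasts' own phospho-Rab7A, since the milder detergents extract only about half as much Rab7A.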